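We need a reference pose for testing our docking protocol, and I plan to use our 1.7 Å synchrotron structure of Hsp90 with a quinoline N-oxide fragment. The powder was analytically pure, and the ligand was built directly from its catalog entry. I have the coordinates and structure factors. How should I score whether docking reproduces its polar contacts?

Verify the reference molecule before scoring anything. Pure powder does not guarantee an intact ligand after irradiation: the oxygen can migrate onto carbon, although evidence on cause and frequency is thin. Calculate a simulated-annealing omit map without ligand or site waters, confirm the ring orientation, and locate the oxygen. If it is on nitrogen, score contact recovery normally. If it is on carbon, refine and deposit that isomer, report both compounds, and choose another reference for N-oxide docking. If unclear, keep the N-oxide, state the doubt, and leave its oxygen contacts unscored.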